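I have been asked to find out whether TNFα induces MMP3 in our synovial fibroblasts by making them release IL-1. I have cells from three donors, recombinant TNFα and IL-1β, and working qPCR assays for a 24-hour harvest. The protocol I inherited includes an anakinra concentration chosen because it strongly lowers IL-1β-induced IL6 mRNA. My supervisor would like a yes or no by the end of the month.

That anakinra dose was chosen on IL6, and my question is about MMP3. Genes under one receptor can saturate at very different ligand doses. If MMP3 needs very little IL-1, the signaling left after a tenfold drop in IL6 could still induce it fully, and I would wrongly answer no. I need a dose chosen on MMP3 itself.

First I will titrate IL-1β and measure both transcripts at 24 hours, diluting until MMP3 returns to baseline, even if that means going below 1 pg/ml.

Next comes the arithmetic. A competitive antagonist at concentration B, with dissociation constant K, makes ligand concentration L act like L/(1 + B/K). That value has to land near the bottom of the MMP3 curve. I can estimate what the inherited dose leaves by reading the inhibited IL6 level off the IL6 curve.

The deciding experiment is an anakinra titration against enough IL-1β to induce MMP3 fully and cover what the cells plausibly supply themselves. I will take a nontoxic concentration that brings MMP3 close to baseline.

Then I can run vehicle, TNFα and IL-1β, each with and without anakinra. If the TNFα response holds while IL-1β-induced MMP3 disappears, that supports independence from the IL-1 receptor under these conditions. If both hold, I will report that anakinra did not reduce induction, but that sufficient blockade was not shown and IL-1 may still contribute.

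Finally, I will knock down IL-1α and IL-1β and measure the proteins in lysate and medium. Low secretion will not settle anything, since tens of picograms per milliliter can suffice, and a partial knockdown could leave MMP3 saturated too. If only knockdown lowers MMP3, I will have to weigh incomplete blockade, intracellular action and off-target effects.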